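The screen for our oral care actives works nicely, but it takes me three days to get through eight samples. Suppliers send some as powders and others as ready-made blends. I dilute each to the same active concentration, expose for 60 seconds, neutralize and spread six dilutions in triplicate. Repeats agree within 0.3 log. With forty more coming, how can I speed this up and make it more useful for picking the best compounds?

I would cut the plating first, since repeats within 0.3 log mean triplicate spreads add little.

1. Move to 96-well plates and a multichannel pipette, staggering columns to hold the 60 seconds. Dilute 20 µL into 180 µL and spot 10 µL of each dilution on square plates. Also spread 100 µL of neutralized sample to preserve your detection limit.
2. Check this against three previous samples, and confirm neutralization for each new chemistry.
3. Screen all forty at one concentration on two separate days, with vehicle and 0.12% chlorhexidine controls. Start each run while the last incubates.
4. Rank powders and blends separately. Matching the active does not match the surfactants, solvents or preservatives, so a blend may win on its carrier or hide a good active. Benzoate, for example, can weaken cetylpyridinium chloride, probably by leaving less of it free, though this needs checking with your organisms. Ask suppliers for full ingredient lists, active-free bases and neat actives, and check that powders dissolve fully at a common pH. Before rejecting a weak blend's active, test it alone. If it does better, add the excipients back singly to find which to avoid.
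5. Take the best eight or so through three concentrations, with saliva and in your product base, then test finalists on a biofilm. These steps expose actives that only work in clean buffer.

Treat differences under about 0.5 log as ties, settled by cost, taste and safety. If many samples leave no survivors, lower the concentration to separate them. Give zinc salts and similar slow inhibitors a growth or acid production assay, since rapid kill undersells them.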